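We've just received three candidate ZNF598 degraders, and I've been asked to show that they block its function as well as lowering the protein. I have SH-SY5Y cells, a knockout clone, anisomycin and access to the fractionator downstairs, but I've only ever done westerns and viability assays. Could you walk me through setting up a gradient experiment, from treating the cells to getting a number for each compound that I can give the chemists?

I'd measure the anisomycin-induced shift from polysomes into 60S and 80S, which ZNF598 loss suppresses. First compare parental and knockout cells over a time course (try 15, 30 and 60 minutes) near 500 nM anisomycin, and pick what separates them best. High doses freeze ribosomes before they collide.

- Grow one 15 cm dish per condition to 70% confluence. Run vehicle, three degraders and knockout, each with and without anisomycin. Pretreat with degraders at their best knockdown dose and time.
- Lyse on ice in 20 mM HEPES pH 7.4, 100 mM KCl, 5 mM MgCl2, 1 mM DTT and 0.5% NP-40. Clarify and save some for westerns.
- Spin equal RNA amounts, undigested, through 10 to 50% sucrose in an SW41 at 40,000 rpm for two hours at 4°C, and record A254. Have the fractionator's owner supervise your first run.
- Subtract a blank gradient and express 60S, 80S and polysomes as fractions of total ribosomal area. Keep halfmers (shoulders from an extra 40S) separate. They form even without ZNF598, so scoring them understates inhibition.

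For each fraction, take Δ as anisomycin minus untreated. Percent inhibition is 100 × (Δvehicle − Δcompound)/(Δvehicle − Δknockout). Average the fractions whose controls separate clearly, and report three independent experiments alongside ZNF598 remaining.

This score isn't validated for degraders, and reduced translation could mimic inhibition, so inspect the untreated profiles and check that hits do nothing in the knockout. You can also confirm collision buildup by measuring disomes after RNase A, titrated until untreated polysomes just collapse.

Also blot for ubiquitinated eS10 (RPS10), adding 10 mM N-ethylmaleimide at lysis to preserve it. This reads ZNF598 activity directly and suits dose curves, so use it for IC50s, and as your main number if the knockout's gradient barely differs.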